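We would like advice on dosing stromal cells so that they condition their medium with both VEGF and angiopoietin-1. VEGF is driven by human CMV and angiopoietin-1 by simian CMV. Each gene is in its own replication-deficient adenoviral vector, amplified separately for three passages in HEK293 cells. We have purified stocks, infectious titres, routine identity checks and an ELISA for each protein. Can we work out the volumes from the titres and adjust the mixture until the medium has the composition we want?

Yes, that approach is right. Human and simian CMV cause trouble when they lie in tandem in one adenoviral genome, where they can recombine during growth despite only about 61% identity and remove the gene between them. Each of your genomes has one cassette, and the stocks were grown apart. No gene lies between related promoters, so you can keep both constructs and dose normally.

1. Count the cells in a spare well on the day of transduction, because the dose depends on the number actually present.

2. Calculate each volume as cell number multiplied by the desired infectious units per cell, divided by the titre in infectious units per millilitre. Use titres obtained with the same assay so that the stocks are comparable.

3. Run a dilution series of each vector alone. Measure secretion and viability, and choose a range in which output rises while the cells stay healthy. Stromal cells may take up vector less readily than the cells used for titration.

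4. Combine the vectors at several ratios, such as 1:3, 1:1 and 3:1. Keep the total dose constant, and include untreated cells and an empty-vector control at that same total dose.

5. Wash away the inoculum, add equal volumes of fresh medium and collect after a fixed interval. Run both ELISAs on dilutions within their standard curves, and account for background secretion and viable cell number.

6. Select the mixture from the measured protein concentrations. Equal infectious doses need not yield equal amounts, because promoter activity, secretion and protein stability differ.

7. Confirm the chosen mixture in independent cultures, and recheck it whenever you change a stock or cell donor.

Some cells will receive only one vector. That is acceptable for your purpose, since both proteins accumulate in the shared medium.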